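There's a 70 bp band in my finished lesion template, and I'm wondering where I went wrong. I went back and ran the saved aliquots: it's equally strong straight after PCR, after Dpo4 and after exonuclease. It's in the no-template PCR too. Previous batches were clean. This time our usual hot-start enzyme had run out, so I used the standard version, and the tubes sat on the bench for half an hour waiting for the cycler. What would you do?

That is almost certainly primer dimer. It appears without template and is already there after PCR, and half an hour on the bench gives a standard polymerase time to extend primers that have annealed to each other. Being double-stranded, it survives a single-strand-specific exonuclease, and columns often retain some at that size.

I'd remake the batch with hot-start enzyme. If you must use the standard version, assemble on ice, add polymerase last and load straight into a preheated block.

Before committing lesion material, run a small test with no-template controls, comparing that setup with tubes left on the bench:

- If only the bench tubes show the band, you have your answer.
- If both do, add the enzyme after the tubes reach denaturation temperature, halve the primers and raise annealing by 2 to 3 °C.
- If it persists even with hot-start enzyme, replace the water and working primer stocks, since dimer carried over from this batch will amplify readily.

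If the current batch is precious, gel purify the full-length product, cutting by a stained guide lane so UV doesn't add lesions. For a product above about 200 bp, SPRI beads at roughly 1.0 to 1.2× are quicker. Either way, check on a gel and requantify, because the dimer inflates your concentration.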